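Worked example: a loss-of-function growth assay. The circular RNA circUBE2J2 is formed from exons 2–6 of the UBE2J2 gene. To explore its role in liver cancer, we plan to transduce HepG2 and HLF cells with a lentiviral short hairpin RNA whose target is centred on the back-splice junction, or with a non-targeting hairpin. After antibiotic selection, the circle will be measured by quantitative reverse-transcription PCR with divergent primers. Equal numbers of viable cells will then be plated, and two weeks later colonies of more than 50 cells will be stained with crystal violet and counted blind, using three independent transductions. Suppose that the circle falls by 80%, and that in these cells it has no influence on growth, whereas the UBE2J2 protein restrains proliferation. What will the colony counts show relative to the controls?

Let's draw the target first: the end of exon 6 joined to the start of exon 2. Both halves also occur in linear UBE2J2 mRNA, so we should ask whether the hairpin could lower the protein. If it did, we would release a brake on proliferation, get more colonies and wrongly credit the circle.

With the target centred on the junction, though, the linear message offers only about ten matching bases at either site, and the sites are far apart. Argonaute needs extensive pairing through the middle of the guide to cleave efficiently, which neither provides. One half can supply a seed match, but a lone match near the start of the message, outside the 3′ untranslated region, usually represses weakly. We would need an appreciable fall in protein to shift colony counts, and that is unlikely. Destroying the finished circle also happens after splicing, so it doesn't divert precursor into extra linear mRNA.

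Next we can go through the handling. The virus, any transduction enhancer and the antibiotic all stress cells, and hairpin expression can compete with endogenous microRNAs. But our non-targeting cells get the same treatment, and plating equal viable numbers removes differences in survival during selection. HepG2 clumping and losses during staining should likewise affect both arms. What the control cannot match is this hairpin's own seed activity against unrelated genes. That is possible with any hairpin, but nothing here predicts its size or direction, and a second junction hairpin would be the check if a difference appeared.

So we expect about the same number of colonies as the controls, a ratio near one in both HepG2 and HLF, despite the 80% fall in the circle. The circle has no effect on growth, and the protein that does should remain essentially unchanged, which we can confirm with a linear-specific PCR and a blot.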